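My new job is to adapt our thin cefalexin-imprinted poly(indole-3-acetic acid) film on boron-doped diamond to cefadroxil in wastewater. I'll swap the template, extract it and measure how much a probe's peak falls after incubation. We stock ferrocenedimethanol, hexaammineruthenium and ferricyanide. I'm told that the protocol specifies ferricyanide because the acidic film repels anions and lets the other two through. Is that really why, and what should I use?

Repulsion is only a possibility, as is longer-range electron transfer by the other probes. What I can rely on is the behavior: the cefalexin film suppresses all three before extraction, but afterwards clearly hinders only ferricyanide, and the others report rebinding weakly at best.

A new template means checking that ranking. I'll run all three on imprinted and non-imprinted electrodes when bare, coated, extracted and incubated, with and without cefadroxil. Then I'll keep the probe whose fall on rebinding most clearly beats both the non-imprinted film and the drug-free soak.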